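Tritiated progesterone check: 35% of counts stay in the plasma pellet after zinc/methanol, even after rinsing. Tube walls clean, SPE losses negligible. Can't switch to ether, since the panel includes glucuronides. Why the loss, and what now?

Most likely, progesterone is coming down with the protein. It is hydrophobic and largely protein bound, and zinc produces dense aggregates that can trap it before the methanol extracts it. Rinsing only reaches the pellet's surface. Too little methanol makes this worse, because progesterone favors denatured protein over a watery supernatant.

I'd first try a brief digestion to release it before precipitation:

- Equilibrate the tracer with plasma for about 30 minutes, so it binds like the endogenous hormone.
- Per 250 µL of plasma, add 5 µL of 20 mg/mL proteinase K and 5 µL of 0.25 M calcium chloride. Shake for 15 minutes at 37 °C, then add zinc/methanol as usual. Avoid phosphoric acid pretreatment, which can lower recovery.

If the loss persists, drop the zinc:

- Add the plasma slowly to four volumes of methanol while vortexing, mix for 5 to 10 minutes, and spin at about 10,000 g for 10 minutes.
- Fully resuspend the pellet in another two to four volumes of 80 to 90% methanol, sonicating if needed, then spin and pool the supernatants. This also keeps glucuronides soluble.
- Evaporate or dilute before SPE, or the glucuronides may break through. HLB can tolerate about 25% methanol, but use about 5% for untested sorbents or very polar conjugates.

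Run your current method alongside, counting the first supernatant, any second extract and pellet separately. A better first extract shows that the change helps, while substantial counts in the second mean that step is worth keeping. If you need zinc for cleanliness, try adding it after the methanol. Three volumes of acetonitrile is another good option for progesterone, but check conjugate recovery.

If counts resist thorough re-extraction, check the tracer's radiochemical purity by TLC or HPLC, since breakdown products in old tritiated stocks can stick to protein. Compare fractions as quench-corrected dpm, and let alkaline pellet digests stand in the dark, as chemiluminescence can inflate their counts.

The fallback is to skip precipitation, though residual protein can foul an LC column. Dilute plasma with at least three volumes of 2% aqueous formic acid, load slowly onto polymeric reversed-phase SPE, wash with 5% methanol and elute with methanol. Count the flow-through to catch any progesterone still bound to protein.

Whichever you choose, check your most polar glucuronide separately, because progesterone won't predict its recovery.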